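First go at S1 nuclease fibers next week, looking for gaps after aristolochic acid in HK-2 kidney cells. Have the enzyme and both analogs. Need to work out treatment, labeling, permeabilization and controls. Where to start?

Start with a dose pilot, because aristolochic acid I needs metabolic activation and a brief pulse may produce few adducts. Try 10, 25 and 50 µM for 4 and 24 hours, choosing a condition that raises gamma-H2AX but preserves EdU incorporation.

1. Pretreat subconfluent cells, then label with 25 µM CldU for 20 minutes. Wash and add 250 µM IdU for 60 minutes, keeping drug present throughout.
2. Permeabilize for 8 to 10 minutes at room temperature in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl2, 300 mM sucrose and 0.5% Triton X-100.
3. Rinse gently with PBS, then S1 buffer (30 mM sodium acetate pH 4.6, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol).
4. Incubate paired wells with 20 U/mL S1 or buffer alone for 30 minutes at 37°C.
5. Scrape into PBS with 0.1% BSA, which helps nuclei pellet, then spin, resuspend at about 1,500 per µL and spread.
6. Measure IdU length in at least 150 two-color tracks per sample, blind.

Run vehicle, drug and a positive control (10 µM olaparib for two hours is worth trying), each with and without S1. Gaps appear as S1-dependent shortening beyond that in vehicle. If vehicle tracks shorten substantially, halve the enzyme. If nuclei wash away, coat the wells with polylysine.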